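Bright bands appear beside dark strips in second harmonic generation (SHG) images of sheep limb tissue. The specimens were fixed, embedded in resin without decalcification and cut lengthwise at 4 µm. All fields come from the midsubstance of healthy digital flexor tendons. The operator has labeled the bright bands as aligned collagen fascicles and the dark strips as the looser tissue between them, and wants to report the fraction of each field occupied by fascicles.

This appearance is normal, and the labels are reasonable. Brightness can mislead in thin, undecalcified sections of forming lamellar bone, where fibril-poor deep osteoid may outshine mature bone, possibly because mineral attenuates the signal. Those samples need registration to a mineral map of the same section. Healthy tendon midsubstance contains neither osteoid nor mineralized matrix, so that problem does not arise and a mineral map would add nothing.

Continue with ordinary segmentation. Hold laser power and gain constant, keeping the brightest fascicles below saturation. Because SHG depends on fiber direction, use circular polarization or mount every section at the same angle to the laser polarization. Subtract background measured in empty resin and apply a consistent threshold.

Compare the mask with a transmitted light image to exclude tears and to retain stretches of fascicle darkened by crimp. Then divide fascicle area by total intact tissue area and average the fields for each animal. Report the value as fascicle area fraction.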